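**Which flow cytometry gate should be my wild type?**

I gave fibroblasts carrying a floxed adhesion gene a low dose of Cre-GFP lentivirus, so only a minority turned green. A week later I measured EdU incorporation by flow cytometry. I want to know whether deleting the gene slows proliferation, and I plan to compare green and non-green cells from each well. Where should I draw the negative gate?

**Best answer**

Take your controls from sister wells infected the same day with a matched GFP-only virus, and compare GFP-positive cells with GFP-positive cells. Aim for similar infection rates, treat wells as the units, and block by cell preparation.

Cre is an enzyme, so an amount too small to give detectable fluorescence can still delete your gene. Even the strictest negative gate may therefore contain knockouts. If they make up a fraction f of that gate, you see roughly (1 − f) times the true difference, however many events you collect. The GFP-only wells contain no Cre, and gating on green in both groups matches them for susceptibility to infection.

How much hidden deletion occurs depends on your construct and locus. To find out, sort the non-green cells and measure the intact allele by quantitative PCR against cells never exposed to Cre. If loss is negligible, your original comparison is usable. Until then, similar EdU uptake in the two gates is inconclusive. Keep cell density matched too, since separate wells can grow differently.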